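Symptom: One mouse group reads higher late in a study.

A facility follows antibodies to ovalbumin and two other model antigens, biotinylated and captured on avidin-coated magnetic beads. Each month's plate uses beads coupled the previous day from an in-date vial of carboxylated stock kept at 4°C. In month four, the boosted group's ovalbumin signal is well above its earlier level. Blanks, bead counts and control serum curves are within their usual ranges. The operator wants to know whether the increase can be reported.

Assessment: A late rise can be an artifact when beads have spent weeks in the refrigerator with antigen already attached. The protein can change during storage, moving signals either way, and biotinylated antigens are particularly prone to this. A coupled batch intended to last months is therefore best frozen at −80°C in single-run portions.

Here, only uncoupled stock has been stored for months. It carries no protein, and refrigeration is what its manufacturer specifies. The antigen has been on the beads for just one day at every time point, so aging of coupled beads cannot explain the increase. The steady control curves also indicate that successive couplings are comparable.

Action: Complete the routine checks. Confirm the sample identities and agreement between replicates, and make sure the high readings lie within the linear range, repeating them at a greater dilution if necessary. Then report the result as increased antibody binding to ovalbumin in the boosted group. Continue to keep the bare stock cold and dark, and leave the coupling schedule unchanged.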